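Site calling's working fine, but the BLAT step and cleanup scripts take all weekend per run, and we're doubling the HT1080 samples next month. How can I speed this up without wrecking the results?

My first choice would be to collapse duplicate reads before alignment and replace BLAT with BWA-MEM or Bowtie2. Junction libraries are highly redundant, and these aligners usually handle a few million pairs in minutes to tens of minutes on 8 to 16 cores. Time each stage on one sample first, though, because the cleanup may be the slower half.

Trim the LTR and linker, remove internal vector reads, and collapse identical pairs within each sample, retaining counts and any UMIs. Keep both mates so that shear positions survive. Align to the same reference build, require the first 3 genomic bases after the LTR to match exactly, and start with a mapping quality cutoff of 20 to 30. Watch soft clipping, which can shift the apparent site, and keep multimappers separately so that a large clone in a repeat doesn't vanish. Your BLAT score filters will need translating, which is the main work, but leave out any whole-read identity cutoff such as 95%. Reads from one site share a flank, so a local difference from the reference can occasionally fail nearly all of them and erase even a dominant clone.

If next month is too close, or you need strict continuity with earlier results, keep BLAT and run chunks of reads in parallel, or use pblat. Allow roughly 4 GB of memory per human genome BLAT process. This should preserve your calls and may be enough by itself. An ooc file also helps considerably by skipping overused seeds, but can change hits in repeats.

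Slow cleanup usually comes from comparing every read with every other, or repeatedly rereading files. Sort once by chromosome, strand and position, then merge neighbours in one pass using your existing window. Run samples as separate jobs, leaving the cross-sample contamination check until last.

Before switching, put three finished samples through both versions, including a clone of known copy number and a highly polyclonal one. Known and well-supported sites should agree within a few bases, with similar abundances. Expect some differences among singletons and repeats, but inspect any major site that changes. One that appears only with the new aligner may be real, which junction PCR can confirm. Then freeze the settings and reprocess any older samples you'll compare with the new ones.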